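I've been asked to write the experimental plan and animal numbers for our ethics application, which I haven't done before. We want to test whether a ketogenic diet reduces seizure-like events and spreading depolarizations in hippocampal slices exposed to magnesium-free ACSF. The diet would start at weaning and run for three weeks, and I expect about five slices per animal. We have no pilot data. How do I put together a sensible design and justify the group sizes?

Base your numbers on animals, because the diet is given to the animal and its five slices are not independent. I would request a small pilot followed by a two-group study.

1. Specify species and chamber. I would use mice, 5 mM potassium and flow above and below the slice, which favours spontaneous spreading depolarization. Submerged rat slices mostly give only seizure-like events, leaving little spreading depolarization to reduce, so use an interface chamber for rats. Confirm both events in the pilot.
2. Randomize within litters to ketogenic or matched control diet, balancing sexes, with several cages per diet.
3. Monitor weight, glucose and blood beta-hydroxybutyrate. Set humane endpoints against expected growth, which the diet slows.
4. Stagger starts, interleave groups and record blind for a fixed period, such as 60 minutes. Standardize ACSF glucose, noting that high levels may mask the effect.
5. Choose one primary outcome, such as seizure-like events per hour averaged per animal, with spreading depolarization incidence secondary. Exclude slices only on preset viability criteria, never for lacking events.
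6. Justify the smallest worthwhile effect. For example, a 40% reduction with an assumed between-animal standard deviation of 40% of the control mean needs 17 per group (two-sided t test, alpha 0.05, 80% power). A standard deviation of 30% needs 10, and 50% needs 26.
7. Allow 10% for losses, giving 19 per group. With six pilot controls to check yield and variability, request 44 animals.

Label the standard deviation as an assumption to be reviewed against the pilot and published data. Before submitting, ask your statistician about cage effects, which could raise the numbers.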